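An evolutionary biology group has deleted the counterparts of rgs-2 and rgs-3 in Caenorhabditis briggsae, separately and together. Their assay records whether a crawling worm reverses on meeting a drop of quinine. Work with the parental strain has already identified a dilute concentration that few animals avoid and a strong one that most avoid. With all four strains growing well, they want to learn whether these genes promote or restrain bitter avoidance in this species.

The design follows from what determines the fraction of worms reversing.

RGS proteins inhibit G protein signaling, so deleting them should increase it. Behavior need not increase in step. In C. elegans, the proposed explanation is that a large excess in the ASH sensory neurons lowers synaptic output, while a smaller excess strengthens avoidance.

Worms waiting on an assay plate are also going without food, which is thought to dampen that signaling. A mutant can therefore look defective early and hypersensitive later. A strain missing two inhibitors should have further to go. For C. elegans, allow roughly half an hour for single mutants and 45 to 60 minutes for the double. Even a perfectly matched wait can thus give opposite answers for strains with the same kind of defect.

It follows that each genotype needs a curve.

1. Assign separate animals of all four strains to 10, 30, 45 and 60 minutes on unseeded plates. Stagger transfers so that scoring stays close to schedule.
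2. At every time, test buffer, the dilute dose and the strong dose. The dilute dose leaves room to see an increase, and the strong dose leaves room to see a failure.
3. Place each drop ahead of a forward-moving worm and count reversal within four seconds of contact.
4. Score at least 40 animals per condition over three days. Use more to resolve differences below about 20 percentage points.
5. Because the baseline can fall with hunger, calculate mutant fraction minus parental fraction at the same dose and time.
6. Plot those differences and test for a genotype-by-time interaction. Continue beyond an hour if any curve is still climbing.
7. Choose routine times from the curves, confirm them with fresh worms, and state dose and time with every phenotype.

Recovery at the strong dose plus hypersensitivity at the dilute one would fit excess signaling, which calcium imaging can test. The timings rest on narrow evidence and the reason for the delay is untested, so let the C. briggsae curves show whether either carries over.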